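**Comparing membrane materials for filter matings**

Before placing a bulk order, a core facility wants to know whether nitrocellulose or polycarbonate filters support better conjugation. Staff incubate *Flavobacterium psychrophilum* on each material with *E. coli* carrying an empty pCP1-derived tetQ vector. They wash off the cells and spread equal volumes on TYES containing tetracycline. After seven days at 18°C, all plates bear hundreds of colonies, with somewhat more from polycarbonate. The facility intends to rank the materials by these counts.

A colony forms whenever a cell survives on the filter, washes free and multiplies on the selective agar. It represents transfer only if that last step requires the plasmid. For *F. psychrophilum* on tetracycline-TYES, this requirement can fail: recipients that acquired nothing may form hundreds of colonies by the sixth or seventh day. Drug decay and incomplete inhibition are possible explanations, but the cause is unknown. A filter that merely releases more cells could thus win the comparison without supporting any conjugation, however thoroughly the donor is eliminated.

A meaningful ranking begins with the selection.

1. **Use a gentamicin test vector.** Keep the signals that drive tetQ, but have them express aac(6′)-aph(2″) instead. Select at 10 µg/mL. This is the decisive change, because it removes the background that obscures the comparison.
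2. **Give each material a negative control.** Mate recipients with the donor strain minus its plasmid, using identical inocula, plates and timing.
3. **Read the plates daily.** Genuine transconjugants generally need 3–4 days, occasionally five, and controls should remain free of colonies. Sample during this interval. Do not rank materials whose controls resemble their test plates.
4. **Verify a random sample from each material.** Restreak with the parental strain for comparison and isolate the plasmid. Donor DNA washed from the filter can mislead direct colony PCR.
5. **Normalize each wash separately.** Determine its viable recipient count and calculate frequency = (colonies × fraction confirmed) / (fraction plated × total viable recipients). Compare these values across replicate filters.

The original plates may be screened, although they may contain no transconjugants. Finding none among 60 random colonies still permits a true share of about 5%, the 95% upper limit given by 3/n.

Support for gentamicin comes from a single strain and medium, and concerns cleaner selection only. A facility committed to tetQ should titrate tetracycline against its negative controls at full plating density for all seven days. It can keep that marker if the controls stay blank and sampled colonies contain the vector.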